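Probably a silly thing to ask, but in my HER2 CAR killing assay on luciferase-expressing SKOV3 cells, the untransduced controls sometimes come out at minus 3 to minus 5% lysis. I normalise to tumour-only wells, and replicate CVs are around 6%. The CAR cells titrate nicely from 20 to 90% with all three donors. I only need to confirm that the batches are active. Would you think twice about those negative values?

No, I wouldn't. With replicate CVs around 6%, minus 3 to minus 5% lysis is within the noise around zero. It simply means those wells gave slightly more light than your tumour-only average, which will sometimes happen when nothing is being killed. A clean titration from 20 to 90% with all three donors shows that your batches are active, and there's no need to repeat anything.

When you write it up, I would do the following:

- Keep the negative values as measured, because setting them to zero biases the control mean upwards.
- Carry on normalising to tumour-only wells on the same plate.
- Plot each donor's CAR and untransduced cells together at matching effector:target ratios, since the gap between the curves is your evidence of CAR-dependent killing.

I'd only look again if the controls began sitting consistently below about minus 15%. In that case, check first for uneven seeding or tumour-only wells placed along the plate edge, where evaporation can shift your baseline. Your current numbers are well clear of that, so you can record these batches as active.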